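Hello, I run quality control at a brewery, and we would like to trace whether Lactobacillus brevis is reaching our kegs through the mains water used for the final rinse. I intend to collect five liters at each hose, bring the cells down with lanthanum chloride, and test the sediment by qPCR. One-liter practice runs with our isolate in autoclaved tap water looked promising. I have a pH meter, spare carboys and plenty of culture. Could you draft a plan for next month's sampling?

The most important change is to add bicarbonate before the lanthanum. Fresh mains water can give no enrichment even when autoclaved water works, so you could wrongly clear a contaminated hose. Low alkalinity is the probable cause, and tuning pH between 7 and 9 will not fix it.

1. Dissolve 8.4 g of sodium bicarbonate in each five liters to reach 20 mM.
2. Add 10 mL of 100 mM LaCl₃, stir for 20 minutes, and leave for an hour.
3. Siphon off 4.5 liters, saving a portion, and thoroughly resuspend the last 500 mL.
4. Before the survey, run this on non-autoclaved hose water spiked at 10⁶ to 10⁷ CFU per liter, with replicates at 0, 10 and 20 mM bicarbonate. The evidence is thin and comes from one-liter samples, so your volume and organism need their own check.
5. Multiply each phase's qPCR concentration by its volume, and express the sediment's copies as a percentage of the combined total. Look for more than 60%, since around 10% means nothing was concentrated.

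Some species stay below half even with bicarbonate, and sparse cells may go undetected. If your isolate is captured poorly, switch to ultrafiltration, or to membrane filtration of smaller samples.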